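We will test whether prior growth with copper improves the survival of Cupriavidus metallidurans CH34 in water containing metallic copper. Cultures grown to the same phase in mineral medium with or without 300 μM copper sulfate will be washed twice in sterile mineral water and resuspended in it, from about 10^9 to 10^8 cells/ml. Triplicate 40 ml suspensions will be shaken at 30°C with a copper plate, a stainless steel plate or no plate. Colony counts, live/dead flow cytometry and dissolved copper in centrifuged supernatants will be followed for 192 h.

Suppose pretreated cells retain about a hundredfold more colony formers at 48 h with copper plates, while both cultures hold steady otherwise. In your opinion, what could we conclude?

You could conclude that prior growth with copper helps CH34 remain culturable in water containing metallic copper, by about a hundredfold at 48 h. Induction of its copper resistance systems is the likely explanation, although this experiment does not test the mechanism.

The cultures are matched for growth phase, and their stability with steel or no plate shows that the advantage is specific to copper exposure. Carryover from the pretreatment is too small to account for it. If each wash leaves roughly 2% of the liquid, two washes and the tenfold dilution reduce 300 μM to around 0.01 μM. Cell-bound copper may add somewhat more, but little compared with a plate releasing copper continuously. Extra copper would also tend to harm the pretreated cells, which did better. Their steady no-plate counts show that any residue is harmless, and your supernatant measurements will reveal its level.

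The flow cytometry will then show whether the benefit reflects more cells keeping intact membranes or more of the intact cells remaining able to form colonies.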